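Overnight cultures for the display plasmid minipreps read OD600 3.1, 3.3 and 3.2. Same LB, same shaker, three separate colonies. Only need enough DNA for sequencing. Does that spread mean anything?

No, that spread is only about 3% either side of the mean, well within normal pipetting and culture variation. All three are ordinary LB overnights.

Miniprep 1.5 to 3 mL of each, or 5 mL for a low-copy plasmid, and elute in 30 to 50 µL. Keep the clones separate, and save a little of each culture as a glycerol stock so you can go straight back to whichever sequences correctly.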